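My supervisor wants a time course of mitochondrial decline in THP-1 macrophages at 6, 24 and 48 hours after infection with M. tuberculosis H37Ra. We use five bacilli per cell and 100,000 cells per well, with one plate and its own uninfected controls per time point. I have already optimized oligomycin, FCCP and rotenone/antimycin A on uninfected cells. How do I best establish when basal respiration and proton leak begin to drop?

Both numbers are produced by subtracting a late measurement from an early one. The analyzer sees only total oxygen consumption, and whatever persists after rotenone/antimycin A stands in for non-mitochondrial consumption during the entire assay. Infected macrophages that have just seen FCCP can consume extra oxygen at that stage, even overtaking their starting rate. You could therefore record a falsely early decline or negative respiration, and optimizing on uninfected cells would probably not reveal it.

On every plate, give six infected and six control wells the full sequence. Give another six of each the same sequence with only vehicle in port B.

Using normalized data from those vehicle wells, average the lowest readings after port C. Call this B, and determine it afresh for each condition and time. Then use basal = last baseline − B, and leak = oligomycin minimum − B. Apply this even when the uncorrected values are positive, as they can still be biased.

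The evidence is narrow and the mechanism unconfirmed, so plot the endpoints of both arms at each time. Matching endpoints mean the conventional values can stand. A real decline may well remain after correction.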